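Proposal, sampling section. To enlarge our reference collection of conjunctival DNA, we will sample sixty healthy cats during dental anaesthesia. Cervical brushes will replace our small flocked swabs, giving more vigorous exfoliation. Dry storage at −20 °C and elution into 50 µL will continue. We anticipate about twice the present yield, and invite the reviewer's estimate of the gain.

Review. The forecast improves one link in a chain and assumes that the others stay put. Changing a tool to strip more material also changes how it meets the surface, what it carries and what it yields to the buffer. Losses there can outweigh the gain.

For this substitution I expect a loss, and the collection would be left with weaker extracts. Healthy feline conjunctiva gives a cervical brush only a fifth to a sixth of the host DNA that it gives a flocked swab, and anaesthesia doesn't close the gap. The swab's size and dense pile are probably responsible.

Please keep the swabs and delete the promised doubling. If you wish to try another brush, such as a smaller one, pair it with the swab in about 28 cats, randomising eyes. Use your normal extraction, and adopt it only if paired albumin Ct values favour it.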